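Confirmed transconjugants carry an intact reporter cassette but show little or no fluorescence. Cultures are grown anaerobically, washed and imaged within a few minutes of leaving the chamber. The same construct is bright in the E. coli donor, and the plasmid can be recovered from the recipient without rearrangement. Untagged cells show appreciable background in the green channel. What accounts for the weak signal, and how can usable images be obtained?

The likeliest cause is incomplete chromophore maturation. Assuming the reporter is a GFP or mCherry type protein, it needs oxygen to become fluorescent, and a few minutes in air is too short. The donor is bright because it grows aerobically, and green autofluorescence further masks the recipient's weak signal.

The possible causes, in order, are:

1. The protein is present but immature. Wash cells into PBS without cysteine or other reductants, then shake a small volume in air, in the dark, at room temperature or 37°C. Image at 0, 30, 60 and 120 minutes, and after overnight storage at 4°C, alongside identically treated untagged cells. A rise specific to the tagged strain confirms the cause and sets the exposure time. Aerate before mounting, since a sealed coverslip limits oxygen.

2. Expression is too low. Brightness in E. coli does not show that the promoter, ribosome binding site or codons suit the recipient. If aeration fails, run a western blot with the donor as a positive control. Little or no protein calls for a strong native promoter and ribosome binding site, followed by codon optimisation.

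3. The protein is quenched or misfolded. Fermenting cultures acidify, which dims many green and yellow proteins, so use exponential cells and buffer at pH 7.4. If the protein is abundant but remains dark, try a robust folder such as superfolder GFP.

To reduce background, wash twice to remove rich medium, mount on agarose pads made with buffer, and use a narrow bandpass emission filter. Keep acquisition settings identical for tagged and untagged cells. If green background still dominates, mCherry usually gives better contrast, although it matures more slowly.

If cells must remain alive and anaerobic, switch to FAST with its fluorogen or HaloTag with a cell-permeable red or far-red dye, neither of which requires oxygen. Flavin-based reporters such as iLOV also work anaerobically, but they are dim and overlap the existing background.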